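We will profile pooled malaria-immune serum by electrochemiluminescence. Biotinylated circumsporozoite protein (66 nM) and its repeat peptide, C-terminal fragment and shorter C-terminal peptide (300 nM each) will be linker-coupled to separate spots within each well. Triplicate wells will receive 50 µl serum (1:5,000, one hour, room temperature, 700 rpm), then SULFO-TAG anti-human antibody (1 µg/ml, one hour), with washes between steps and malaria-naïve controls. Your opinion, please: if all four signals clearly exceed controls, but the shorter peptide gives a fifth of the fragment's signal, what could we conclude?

In this assay, each linker directs its antigen to a small spot on the electrode. Serum antibodies bind there, and the labelled secondary antibody produces light roughly in proportion to the amount retained after washing. All four spots sample the same shaken solution.

Because the full protein, fragment and shorter peptide share sequence, I considered whether they might compete for antibody. To produce a fivefold gap, neighbouring spots would have to remove most of the peptide-reactive antibody early in the incubation. Capture is limited by how quickly antibody reaches these tiny surfaces. As a rough estimate, a spot of half a square millimetre, under an unstirred layer a few tens of micrometres thick, can clear only a few microlitres of the 50 µl in an hour. Two competing spots might thus lower the concentration by around a tenth. Any loss of shared antibodies would also reduce their binding to the fragment, so the ratio would move less still. Competition cannot reasonably explain the difference, and the antigens can stay in one well.

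You could conclude that the pool contains antibodies recognising circumsporozoite protein, including both its repeat and C-terminal regions, and that the shorter peptide captures considerably less antibody than the whole C-terminal fragment. Within the linear range and after background subtraction, a fifth of the signal means roughly a fifth as much bound antibody.

The natural interpretation is that much of the C-terminal response recognises sequence outside the peptide, or folded epitopes that the peptide does not reproduce. The ratio reflects avidity and antigen presentation as well as abundance, so it is not an exact percentage of antibodies. The shorter peptide is a real target in this pool, but it represents only part of the C-terminal reactivity.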